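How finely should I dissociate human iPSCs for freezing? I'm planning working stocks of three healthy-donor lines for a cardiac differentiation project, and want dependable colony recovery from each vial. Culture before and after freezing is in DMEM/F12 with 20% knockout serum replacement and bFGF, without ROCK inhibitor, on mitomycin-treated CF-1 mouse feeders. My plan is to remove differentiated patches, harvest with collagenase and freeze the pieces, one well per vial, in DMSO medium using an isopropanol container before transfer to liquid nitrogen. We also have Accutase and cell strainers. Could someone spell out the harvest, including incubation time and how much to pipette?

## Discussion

The choice turns on how these cells will survive thawing. Freezing human iPSCs as single cells generally depends on ROCK inhibition, because losing cell contacts triggers contraction and apoptosis. There is no inhibitor here, so Accutase and straining would probably cost most of the colonies. Collagenase clumps, by contrast, are the traditional match for feeders and serum replacement medium.

Could clumps freeze badly? Very large ones equilibrate unevenly with DMSO, and slow freezing loses many cells even in good pieces. Still, a whole well per vial should provide enough survivors for working stocks, so vitrification seems unnecessary. Carried-over feeders are arrested and will disappear with passaging, and nothing about healthy donors or later cardiac differentiation changes the harvest.

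I would therefore start with healthy, subconfluent colonies, remove differentiated patches, rinse, and add 1 mL of collagenase IV at 1 mg/mL per well of a six-well plate. I'd incubate at 37 °C for about 5 to 10 minutes, extending towards 20 if the edges haven't curled. Then I'd aspirate, rinse gently, add medium and scrape with a 5 mL pipette. Two or three slow strokes should leave visible pieces of a few hundred cells, roughly 200 micrometres across. After a spin at 200 g for two or three minutes, I'd resuspend with one or two strokes in 1 mL of cold freezing medium containing 10% DMSO, place the container at minus 80 °C overnight, and transfer to nitrogen.

I'm reasonably confident the plan will work as written, with pieces slightly larger than for routine passaging and no Accutase or strainer. Since recovery varies by line, I would thaw one vial of each onto a well of fresh feeders before ending the live cultures.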